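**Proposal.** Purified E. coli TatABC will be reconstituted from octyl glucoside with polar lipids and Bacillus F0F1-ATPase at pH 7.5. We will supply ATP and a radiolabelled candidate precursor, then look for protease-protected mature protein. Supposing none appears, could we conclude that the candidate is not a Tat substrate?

**Review.** A negative here would come from a minimal system, and interactions often fade once the surroundings that bring partners together are stripped away. Bcl-xL without its membrane anchor, for instance, folds well but can fail to inhibit its target channel, possibly through poor positioning.

Your vesicles also lack something that appears to bring a protein to the membrane, the glycolipid MPIase. Without it even true substrates show essentially no transport, so you could conclude nothing about the candidate.

TatABC, phospholipids and F0F1 must be supplemented. Fuse in MPIase/dioleoylglycerol liposomes to give about 5% of each relative to final phospholipid. Quantify protected precursor, because the signal peptide may go uncut, and interpret a negative only if a known substrate enters the same supplemented vesicles.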